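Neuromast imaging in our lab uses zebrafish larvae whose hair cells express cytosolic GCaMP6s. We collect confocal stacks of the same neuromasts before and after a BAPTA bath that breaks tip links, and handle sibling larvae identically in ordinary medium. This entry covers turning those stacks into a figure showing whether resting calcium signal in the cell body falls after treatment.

1. Confirm the indicator, since it determines the region. With Fluo-4 AM, apparently trapped dye keeps the upper soma bright after transduction stops, so only the lower half is measured. Cytosolic GCaMP is made by the cell and involves no ester loading, so that restriction is unnecessary here.
2. Outline each whole cell body as usual, because the entire outline supplies useful signal.
3. Subtract background and divide mean intensity after treatment by its starting value, which cancels differences in expression.
4. Compare with the untreated siblings to account for handling and bleaching.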